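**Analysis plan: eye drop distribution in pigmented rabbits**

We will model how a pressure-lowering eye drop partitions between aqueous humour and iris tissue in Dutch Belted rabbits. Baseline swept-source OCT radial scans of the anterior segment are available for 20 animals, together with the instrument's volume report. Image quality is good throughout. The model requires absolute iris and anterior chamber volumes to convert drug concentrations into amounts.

**Rationale.** Reported volumes will be treated as provisional. Automatic boundaries can miss the pigment-shadowed iris root and the margin resting on the lens. Any missing fraction of tissue would lower the calculated iris drug content by the same fraction.

**Tracing.** On each slice, a reader will first extend the root to the ciliary body junction, because peripheral tissue contributes most volume. The reader will then complete the pupil margin and posterior pigment epithelium and correct the angle apex and anterior lens surface. Another reader will verify the work.

**Calculation.** We will use V ≈ (π/N) Σ(A × r), where N counts evenly spaced full-width slices, A is each of the 2N half-slice areas, and r is its centroid radius. A smaller iris, or a chamber shift beyond a few percent, will trigger reinspection.

**Uncertainty.** In people, expect an iris shortfall of roughly 7-10% and a chamber excess near 1%. Rabbits may differ, so we will calculate our own corrected-minus-automatic differences. Since root placement remains a judgement, we will rerun the model with plausible alternative boundaries.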